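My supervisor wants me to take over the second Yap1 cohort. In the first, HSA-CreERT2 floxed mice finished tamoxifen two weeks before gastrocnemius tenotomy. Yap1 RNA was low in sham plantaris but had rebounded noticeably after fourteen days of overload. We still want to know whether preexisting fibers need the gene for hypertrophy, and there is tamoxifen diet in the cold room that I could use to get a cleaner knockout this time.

Does that rebound need fixing? Progenitors, infiltrating cells and newly fused nuclei all carry intact Yap1, so I would expect it even with perfect induction. Unoperated muscle is where I should judge deletion.

Feeding tamoxifen through overload might improve the RNA numbers while spoiling the experiment. Once satellite cells leave quiescence and differentiate, HSA comes on, and they could lose Yap1 before ever joining a fiber. Poor growth might then just mean poor fusion.

The diet stays on the shelf. I will keep five daily injections, days −18 to −14, with nothing from tenotomy onward, and compare fiber cross-sectional areas. What I will add is in situ hybridization to see how much message returns within fibers. Alongside it, I will estimate undeleted myonuclei as 1 − e × N0/N1, taking e as baseline deletion efficiency and N0/N1 as the sham-to-overload ratio of nuclei per fiber. If plenty returns, unimpaired growth leaves our question open.

Published experience is uneven and deletion before fusion is unproven, so I will test sorted myogenic cells, including differentiating ones, around day 4. If tamoxifen has caused recombination there, I will lengthen the wait.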